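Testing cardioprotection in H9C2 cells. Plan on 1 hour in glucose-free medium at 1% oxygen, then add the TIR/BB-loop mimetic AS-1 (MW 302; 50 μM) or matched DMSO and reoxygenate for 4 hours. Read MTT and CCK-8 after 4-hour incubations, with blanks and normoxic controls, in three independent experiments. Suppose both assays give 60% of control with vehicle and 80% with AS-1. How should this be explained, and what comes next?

I start with what these assays see. Both measure tetrazolium reduction driven by cellular NAD(P)H, so the signal reflects how many cells remain and how metabolically active each is. Their agreement argues against a quirk of formazan solubilization, although it does not independently establish survival.

Could AS-1 move the signal without protecting anything? Toxicity at 50 μM, about 15 μg/mL, would lower the reading and understate the benefit. To create the whole effect, the compound would have to raise the signal by a third. Direct dye reduction is unlikely, because AS-1 is a small amide peptidomimetic with no obvious reducing group or visible colour. Extra proliferation is also implausible, since even counting the dye incubation, there are only eight hours for cells that take roughly a day to double. A metabolic boost that large is possible but has no obvious basis, and it would show up in normoxic wells given AS-1. DMSO is already matched.

If there were no protection, I would expect both injured groups to sit near 60%. Because AS-1 is added after hypoxia, it cannot have softened the initial insult, so any benefit arises during reoxygenation.

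I would read the result as partial protection against reoxygenation injury, with a gain of 20 percentage points that recovers half the lost viability signal. The likely explanation is that AS-1 mimics the TIR domain BB loop and disrupts MyD88 recruitment to the IL-1 receptor, reducing downstream NF-κB and stress kinase signalling, though these assays do not establish that mechanism. Next I would run a dose response, including AS-1 in the normoxic controls and blanks, and confirm reduced death by LDH release or annexin V and propidium iodide staining. I would then test the mechanism by IL-1 receptor and MyD88 co-immunoprecipitation, p65 translocation and p38 phosphorylation, before moving to primary cardiomyocytes.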